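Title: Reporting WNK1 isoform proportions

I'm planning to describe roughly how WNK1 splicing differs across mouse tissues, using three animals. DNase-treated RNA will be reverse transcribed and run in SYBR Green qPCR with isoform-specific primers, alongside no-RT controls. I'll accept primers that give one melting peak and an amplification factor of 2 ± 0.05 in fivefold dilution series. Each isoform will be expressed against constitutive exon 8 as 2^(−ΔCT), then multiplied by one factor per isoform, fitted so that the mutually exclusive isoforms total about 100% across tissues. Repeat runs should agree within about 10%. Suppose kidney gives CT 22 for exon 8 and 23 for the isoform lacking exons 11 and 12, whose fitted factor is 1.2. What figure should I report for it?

Let's start with the arithmetic. The isoform appears one cycle after exon 8, so we have 2^(−1) = 0.5, and multiplying by 1.2 gives 0.60.

Now, we assumed exact doubling, so could unequal efficiencies spoil that? At our acceptance limits, 1.95 against 2.05, the mismatch compounds to roughly threefold over 22 cycles. That would matter if we used the raw ratio. However, most of it is a constant bias for each primer pair, as are differences in fluorescence per amplicon, and constant bias is what our fitted factor absorbs.

What remains depends on how far kidney's CT values lie from those of the other tissues in the fit. At worst we pick up about 5% per cycle, so two or three cycles would give roughly 10 to 15% relative error, and typical primer pairs will do better. That is comparable to our repeatability. We would need both badly matched primers and a much wider CT spread to change a rough description, and the modest factor of 1.2 gives no hint of trouble.

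So we report that about 60% of kidney WNK1 transcripts, measured against exon 8, lack exons 11 and 12, treating the figure as approximate and giving the spread across the three mice.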